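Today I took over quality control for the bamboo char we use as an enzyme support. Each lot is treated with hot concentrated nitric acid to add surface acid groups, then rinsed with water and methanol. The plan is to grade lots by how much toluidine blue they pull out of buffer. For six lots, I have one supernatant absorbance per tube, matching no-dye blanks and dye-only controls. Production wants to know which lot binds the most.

The nitric acid step gives me pause. It can leave char releasing soluble fragments that outlast both rinses and apparently latch onto dissolved dye, moving its absorption around 35 nm redward. I would then credit the surface with dye that never left the liquid. A no-dye blank can't capture a change in the dye, so grading has to wait.

I need whole spectra for each lot. I'll make a buffer-only extract under assay conditions, note any browning, and subtract its spectrum from that of the dye supernatant. The remaining band must sit where the control's does and have the same shape, within replicate variation. I know little about how bamboo behaves, and the binding is only inferred, so I'll also see whether known dye additions to clarified extract match buffer standards after blanking.

Lots that pass get a score of 100 × (C0 − Cf)/C0, using control and final concentrations respectively. Lots with a displaced band get a description of the leaching and shift, but no score or rank at either peak. Grading those would take something separately validated, such as extracting dye from the solid.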